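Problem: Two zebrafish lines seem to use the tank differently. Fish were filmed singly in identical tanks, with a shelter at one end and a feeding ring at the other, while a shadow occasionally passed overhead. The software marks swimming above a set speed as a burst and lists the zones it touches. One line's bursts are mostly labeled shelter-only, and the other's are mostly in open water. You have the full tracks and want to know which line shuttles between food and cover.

Most people would first compare the share of bursts touching both zones. That undercounts trips, because a fish accelerates before crossing the threshold and glides after dropping below it. Two lines can swim the same route and get different labels simply because they reach top speed in different places. Relabel each burst with the surrounding track included.

1. Keep your detector, merging fragments of one movement. Take counts, speeds and durations from these unextended bursts.
2. Extract positions from onset − w to offset + w, starting with w = 1 s. Plot the parts before, during and after the burst in three colors.
3. Label both the burst and the longer path as shelter, feeder, both or neither. Single-zone labels may include open water.
4. For each set of labels, fit a multilevel multinomial model: log[P(category)/P(neither)] = line × day + fish-specific intercept and day slope. Compare predicted probabilities, since coefficients can mislead if "neither" is rare in one line.
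5. Report both results. Bursts show where swimming is fast, and extended paths show the routes. To claim retreat to cover, also check which zone came first.

One second is a starting value with little evidence behind it, and the size of the undercount is not established. See when burst-aligned speed returns to baseline, confirm that on video, and repeat with half and double your chosen w. Any longer window touches more zones, so compare with equally long non-burst windows matched for fish, stimulus period and starting zone. Flag windows overlapping a shadow or another burst.

If the difference fades after extension, the lines may differ mainly in where they speed up. If it survives these checks, you have grounds to say their routes differ.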